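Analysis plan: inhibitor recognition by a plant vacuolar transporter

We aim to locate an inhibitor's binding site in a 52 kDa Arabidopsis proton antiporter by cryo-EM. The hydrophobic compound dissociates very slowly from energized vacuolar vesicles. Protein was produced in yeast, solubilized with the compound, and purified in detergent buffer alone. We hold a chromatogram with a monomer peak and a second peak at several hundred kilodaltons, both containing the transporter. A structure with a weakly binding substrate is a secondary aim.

The primary sample will receive inhibitor after purification. Exposure during extraction can leave the final site empty, because vesicle kinetics may not apply in detergent, whereas purified protein may bind without a gradient. Support comes from a different transporter and results across laboratories are inconsistent, so we will test occupancy directly.

1. We will incubate purified protein with 100 µM inhibitor, in molar excess, for two hours on ice. At most one drug-free sizing run and concentration will follow.

2. A separate, inhibitor-free preparation will receive substrate at 1–10 mM for one hour on ice immediately before freezing, with no subsequent removal step. Both recipes are starting points, and neither is a known minimum.

3. We will compare sizing profiles from extractions with and without inhibitor to learn whether early dosing produces the heavy peak. A shift will not count as evidence of occupancy or oligomerization, since host complex capture can also cause it.

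4. We will record that peak's color, examine it for additional gel bands, and search its mass spectra against the full yeast proteome plus our construct.

5. A homogeneous host complex will be considered for imaging, because added mass can improve alignment. If early inhibitor promotes it, we will dose at both extraction and the end of purification.

6. The decisive comparison will use grids from one batch, frozen with and without the late dose. We will assess pocket density and conformation in each. Modeling of the early-only sample will begin from an empty resting state, and ligand will be built only into supporting density. Later batches will skip the late dose only if occupancy without it is confirmed.

7. Any partner will be examined by colocalization and co-immunoprecipitation before we assign it biological meaning. We will also compare our model with available partner-free structures to detect distortion.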